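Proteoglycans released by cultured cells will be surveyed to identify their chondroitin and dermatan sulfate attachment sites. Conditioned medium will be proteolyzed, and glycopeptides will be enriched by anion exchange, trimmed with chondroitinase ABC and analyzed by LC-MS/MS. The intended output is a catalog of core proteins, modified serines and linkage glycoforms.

Desalted fractions will undergo benzonase digestion in magnesium-containing buffer for two hours at 37 °C, then heat inactivation and ultrafiltration, before any chondroitinase is added. Otherwise, co-purifying nucleic acids can inhibit trimming, even overnight, leaving mainly octasaccharides that a hexasaccharide search overlooks. Searches will cover serine additions of 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and s sulfates, especially for any sample lacking nuclease treatment. Since evidence across cell types is sparse, we will compare remnant sizes in treated and untreated aliquots.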